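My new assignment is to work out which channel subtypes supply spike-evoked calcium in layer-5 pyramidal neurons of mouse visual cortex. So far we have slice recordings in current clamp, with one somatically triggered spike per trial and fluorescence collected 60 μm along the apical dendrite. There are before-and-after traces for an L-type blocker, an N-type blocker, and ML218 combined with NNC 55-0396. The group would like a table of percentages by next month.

Calcium channels help shape the very spike that opens them. If I simply tabulate 1 − drug/control, I assume that no drug altered that spike. Here I should expect the T-type pair to lower it, so a calcium drop of about a third would probably overstate T-type entry. N-type block can raise calcium by about a quarter, because BK potassium channels lose their trigger and the spike broadens. My priority is therefore a voltage measurement at 60 μm for every drug.

1. I'll record calcium with 2 mM Cal-520FF at about 20 kHz, fit ΔF/F with a product of sigmoids, and differentiate the fit to estimate the current's time course.

2. I'll image voltage with identical drug delivery, in separate cells if needed, since a steady somatic spike guarantees nothing about the dendrite. That means loading JPW1114 for 30 minutes, repatching without dye, recording at 20 kHz, correcting bleaching and averaging about four trials. I don't need millivolt calibration.

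3. Across 8–10 cells, I'll compare heights, align peaks and subtract control from drug. I'll judge differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak against prestimulus noise. Widening in the first window suggests tight BK coupling, whereas L-type block should act later.

4. Wherever calcium rises or widening comes early, I'll block BK with 1 μM iberiotoxin, add the calcium blocker, and calculate 1 − (signal with both)/(signal with iberiotoxin). An increase that becomes a decrease supports coupling. Similar reductions with and without iberiotoxin suggest little BK distortion. This number describes the broadened spike.

5. Wherever the spike shrinks, I'll report both reductions, mark the share unresolved, and try a chemically unrelated blocker, since the effect could be off-target.

Only selective block with an unchanged local spike earns the label "approximate share". Until I have voltage data, my table will list unranked drug-sensitive fractions, noting that spike changes may contribute. Results elsewhere are mixed, so I must check even the direction of these effects in our slices.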